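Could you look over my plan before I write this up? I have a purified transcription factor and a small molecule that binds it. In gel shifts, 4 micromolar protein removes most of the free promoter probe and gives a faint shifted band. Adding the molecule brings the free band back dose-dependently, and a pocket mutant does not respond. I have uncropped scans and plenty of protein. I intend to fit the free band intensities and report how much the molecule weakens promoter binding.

Probe absent from the free band can be in either a soluble complex or a precipitate. A molecule that merely prevents precipitation therefore restores free probe too. Your mutant would be unresponsive either way, since both effects require ligand binding.

1. Start with the uncropped scans. Divide free, complex, well and smear signals by the DNA-only lane's total. One minus their sum is the missing fraction, which normalizing within lanes would hide.
2. See which pool shrinks as free probe grows. Falling complex supports release. Steady complex with falling well or missing signal suggests solubilization.
3. Titrate protein against unrelated DNA of similar length. If that also vanishes without discrete bands, suspect aggregation.
4. Spin wild-type and mutant protein, with and without DNA and ligand, comparing signal in solution before and after.
5. Run thermophoresis titrations on cleared samples with no ligand, saturating ligand and a nonbinding analogue. If spinning removes much material, first lower the protein or adjust salt or detergent.

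Report weakening only if the change in Kd clearly exceeds both replicate uncertainty and the analogue's effect.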